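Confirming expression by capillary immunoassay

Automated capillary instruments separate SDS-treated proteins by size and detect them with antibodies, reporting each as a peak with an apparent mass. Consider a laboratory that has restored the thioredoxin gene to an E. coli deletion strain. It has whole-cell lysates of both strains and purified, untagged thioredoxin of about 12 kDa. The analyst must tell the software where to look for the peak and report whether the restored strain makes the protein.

Define the expected peak position with purified protein added to target-free lysate, and include this mixture in the very first run. Migration depends on the whole sample. Lysate can slow a small protein, so a window centred on the standard in clean buffer may exclude the genuine product.

1. Grow the deletion and restored strains under the same conditions. Lyse them alike and dilute them to equal cell equivalents within the instrument's loading range.
2. Check that the standard is the same mature, untagged protein. A tag adds a real size difference that mixing with lysate cannot remove.
3. Add standard to part of the deletion lysate before the denaturing sample buffer, aiming for a peak about as tall as the test peak.
4. Load neighbouring capillaries with standard alone, supplemented deletion lysate, test lysate and deletion lysate alone.
5. Calculate the shift as the apparent mass of the standard in lysate minus its apparent mass alone. Centre the window on the value in lysate, and choose its width from repeat runs.
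6. Assign the test peak to thioredoxin if it falls within that window and is missing from the deletion lysate alone. Tell operators that a correct peak may read somewhat above the pure standard while staying near the expected mass.
7. Resolve doubtful cases by adding standard directly to the test lysate. A single taller peak supports a lysate effect, whereas two persistent peaks suggest different forms of the protein. You can also hold the standard constant and reduce the deletion lysate to see whether the shift diminishes.

The evidence for slowing is limited to the fimbrial subunit CfaB in one slab-gel system, and the component responsible is unknown. No correction can therefore be borrowed for capillaries. The supplemented sample reveals whether your instrument shows a shift, and it remains a valid reference if the shift is zero.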